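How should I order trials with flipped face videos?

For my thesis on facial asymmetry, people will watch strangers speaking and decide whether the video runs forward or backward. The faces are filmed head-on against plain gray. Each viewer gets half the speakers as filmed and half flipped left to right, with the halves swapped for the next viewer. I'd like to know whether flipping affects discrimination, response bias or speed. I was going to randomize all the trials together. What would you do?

Most people would start by putting every trial into one shuffle, and for your videos that is the right choice.

The case to watch for is a flip from top to bottom. An upside-down face is plainly abnormal, so when it alternates unpredictably with upright ones, viewers may partly report orientation when asked about direction. The changes may also slow them, particularly on inverted trials. Those mechanisms aren't settled, but they justify giving each orientation its own block in counterbalanced order.

You are flipping strangers from left to right. Both versions look like ordinary upright people, and there is no lettering or familiar face to give the flip away. Neither version suggests "backward", and viewers have no noticeable change of condition to adjust to. You can proceed in the usual way.

1. Give the original and mirrored conditions equal numbers of forward and backward trials, and draw a fresh random order for every viewer.
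2. Keep swapping the speaker sets, so that each recording serves in both conditions. Mark clips containing blinks, since these tend to reveal direction.
3. Let each video finish before taking the answer, so that viewing time is the same across conditions.
4. For every viewer and condition, work out H, how often forward videos were called "forward", and F, how often backward ones were, both as proportions. Adding 0.5 to each count and 1 to each total avoids infinite scores.
5. Calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z is the inverse of the standard normal cumulative distribution.
6. Compare original with mirrored trials within viewers on d′, c and average log response time, and give confidence intervals.
7. See whether each c differs from zero. Negative values in both conditions indicate a general liking for "forward".

If a reliable difference appears between the conditions, you can report it as an effect of mirroring.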